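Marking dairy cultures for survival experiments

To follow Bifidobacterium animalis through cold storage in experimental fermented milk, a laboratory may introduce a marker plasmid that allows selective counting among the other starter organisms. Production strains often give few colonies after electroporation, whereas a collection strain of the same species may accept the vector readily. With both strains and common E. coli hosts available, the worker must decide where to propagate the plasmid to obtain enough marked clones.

The intuitive route is through the cooperative collection strain, but its methylation need not protect against the production strain's restriction enzymes. These defenses differ within species, and foreign methylation can even lower transformation below that of unmethylated DNA.

Purify the vector from dam⁻ dcm⁻ E. coli unless a donor derives from the production strain with methylation intact or has a verified matching pattern. The size of the penalty is poorly established, so test any proposed donor against unmethylated plasmid, using equal DNA amounts in triplicate on one batch of the production strain. Adopt it only if it yields more colonies.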